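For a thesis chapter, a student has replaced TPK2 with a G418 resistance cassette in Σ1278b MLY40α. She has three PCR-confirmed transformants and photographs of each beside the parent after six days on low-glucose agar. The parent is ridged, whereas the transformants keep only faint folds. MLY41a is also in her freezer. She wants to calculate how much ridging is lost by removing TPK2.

Start from everything that shapes a colony's score. Unlike MLY41a, MLY40α carries rim15-1216G>T, a stop that removes Rim15's kinase domain. Write:

Score = B − mA − rR − tT − iRT.

B is the wild-type MATa score. A, R and T equal one for MATα, defective RIM15 and tpk2Δ respectively, and zero otherwise. The coefficient i is the extra loss when both genes fail.

Her parent scores B − m − r and looks normal because m and r are small. Her transformants score B − m − r − t − i. The difference is therefore t + i, and for TPK2, as for MGA1, i dominates.

Isolating t requires R = 0. She should confirm intact RIM15 in MLY41a by sequencing, delete TPK2 there, and compare those two strains.

To test the interaction, she can cross the new knockout to a differently marked MATα rim15Δ and score all four segregant genotypes within each mating type, which cancels m. Then i is the double mutant's loss minus both single losses. This estimate is rough, since scores are ordinal and rim15Δ is typically more severe than the stop allele.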